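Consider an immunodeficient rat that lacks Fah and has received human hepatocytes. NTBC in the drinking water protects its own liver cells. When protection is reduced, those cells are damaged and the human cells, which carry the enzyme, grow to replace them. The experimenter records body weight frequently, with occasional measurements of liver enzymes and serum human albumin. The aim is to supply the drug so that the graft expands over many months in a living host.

The regimen follows from four considerations.

1. Growth requires many rounds of injury. If a fraction p survives each round, roughly pⁿ survives n rounds. A hypothetical 90% per round leaves only about 20% after fifteen, so rescue must almost always be timely.
2. A weight trigger is timely only if weight falls before damage becomes irreversible. Mice decline slowly enough. Unprotected rats die in roughly a week and a half, and their weight does not dependably mirror ALT or AST.
3. Partial protection slows damage, but a strongly injurious dose still kills within weeks. Duration must therefore be capped independently of weight.
4. The cap is the longest phase that untransplanted rats tolerate repeatedly, judged by survival, enzymes and fibrosis.

The working solution is 7 days at 0.2 mg/L followed by 4 days at 5 mg/L, repeated from one week before transplantation. Retrorsine, given a week before cycling at 30 mg/kg intraperitoneally, stops host cells from competing. Two extra injury days per cycle can cost half the animals, so clinical signs may only shorten a phase. These values have limited support, so repeat step 4 in each new colony.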